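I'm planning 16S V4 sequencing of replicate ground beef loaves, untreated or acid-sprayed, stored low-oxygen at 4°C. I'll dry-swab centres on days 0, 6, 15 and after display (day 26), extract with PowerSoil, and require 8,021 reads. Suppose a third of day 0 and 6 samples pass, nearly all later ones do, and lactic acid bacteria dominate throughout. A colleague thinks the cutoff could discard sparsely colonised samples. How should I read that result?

The failures cluster on days 0 and 6, just when bacterial numbers should be lowest. A dry swab of fresh beef collects few cells, and extraction loses more, whereas stored beef can carry thousands of times as many. Read depth usually tracks load poorly after libraries are normalised, but samples with very little template often barely amplify.

Your colleague is therefore probably right, and losing two thirds of the early samples is enough to change the interpretation. Those that pass are likely to be the most colonised, perhaps where lactic acid bacteria had already taken off. If acid lowers the load, the cutoff could also remove more treated samples and hide a treatment effect.

You can conclude that lactic acid bacteria dominate on days 15 and 26, but early dominance applies only to the samples that passed. Report pass rates by day and treatment, measure load by 16S qPCR or plate counts, and examine the low-read samples alongside swab and extraction blanks. Pelleting a rinse of weighed meat should improve early recovery.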